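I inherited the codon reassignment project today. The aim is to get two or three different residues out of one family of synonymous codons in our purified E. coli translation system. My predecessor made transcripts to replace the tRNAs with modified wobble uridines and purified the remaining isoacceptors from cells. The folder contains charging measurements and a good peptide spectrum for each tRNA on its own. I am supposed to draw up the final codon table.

What do those spectra tell me? They show that each tRNA can read, but my table depends on which one wins when all are present. The natives probably get help from their modifications at EF-Tu and the ribosome, so even a mismatched native could outrun a matched transcript.

Could stricter ribosomes rescue the existing mixture? I shouldn't count on it. Hyperaccurate S12 mutants exclude anticodon G opposite a third-position A, yet let anticodon C through. My first job is therefore to transcribe the remaining isoacceptors and even out the contest. I still want the mutant ribosomes, because transcripts can steal from each other.

Then I'll load each tRNA with its own isotopologue and confirm equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry. Each codon's reporter gets about 5 µM of every competitor for 30 minutes at 37 °C, without that amino acid or its synthetase. After removing natural isotope overlap, I'll calculate each peak's fraction of the total, looking hardest at A-ending codons. The winners make my table, pending a mass check on a combined template.

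Evidence on hybrids is thin, so I can assay the inherited mixture alongside.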